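Seeing single subunits on a gel, you might conclude that a protein was never paired. But attaching a bulky label to detect extra sulfur can separate linked subunits, probably by cutting their sulfur bridge. The original pairs may disappear entirely.

Preparation can also join things. Proteins that cross membranes repeatedly can aggregate in warm SDS detergent, producing a strong band easily mistaken for a sugar-modified form. Either way, the most prominent species is made during analysis.

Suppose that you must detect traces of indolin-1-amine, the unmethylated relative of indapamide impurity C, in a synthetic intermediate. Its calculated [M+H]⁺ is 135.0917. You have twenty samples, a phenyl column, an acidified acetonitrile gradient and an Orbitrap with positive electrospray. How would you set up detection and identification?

Once more, a potentially fragile structure faces conditions that could change it.

| Part | Protein cases | This case |
|---|---|---|
| Weak point | Bridge or membrane segments | Oxidisable ring |
| Treatment | Labelling or warm detergent | Possibly electrospray |
| Undercounted | Original form | Protonated amine |
| Misread as | Modified protein | Aminoindole degradant |

You could therefore miss the amine and report its degradant.

Impurity C can appear mainly as [M+H−2H]⁺ and is best sought at 147.0917, with 149.1073 as weak support. For another compound and instrument, that behaviour is only a suspicion. Give 135.0917 and 133.0760 equal standing, extracting each within ±0.003 Da. Inject fresh standard in full scan at low collision energy, then choose the ion with the best reproducible signal-to-noise in spiked matrix. Since protonated indol-1-amine has the same formula as the 133.0760 ion, run its standard too and distinguish the compounds by retention time.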